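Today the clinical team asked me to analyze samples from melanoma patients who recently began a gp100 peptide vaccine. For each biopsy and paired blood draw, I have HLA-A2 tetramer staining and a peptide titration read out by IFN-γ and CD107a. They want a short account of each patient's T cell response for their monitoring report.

Since gp100 is a self antigen, biopsies may contain low-avidity cells that escape tetramer yet answer concentrated peptide. Expressing cytokine producers as a share of binders would then overstate their health.

I will list both background-corrected frequencies and divide tetramer by IFN-γ. If blood gives about one and the biopsy less, I will flag possible undercounting. This expectation rests on limited mouse evidence, so each patient needs that check.

My assessment of impairment will come from peptide sensitivity, cytokine brightness and degranulation, remembering that blood cells may be partly impaired too.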